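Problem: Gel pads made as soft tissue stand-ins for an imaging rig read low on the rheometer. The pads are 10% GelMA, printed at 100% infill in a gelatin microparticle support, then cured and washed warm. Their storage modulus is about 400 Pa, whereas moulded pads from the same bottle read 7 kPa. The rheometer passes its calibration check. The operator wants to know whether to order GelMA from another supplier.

Only the soft pads were formed among gelatin particles. That route can cut the modulus more than sixteenfold despite full infill, probably because embedded particles melt away and leave pores. A routine threefold allowance for dilution and voids falls well short.

Divide the moulded value by 15–20 as a rough check. Here that gives 350–470 Pa, so the reading is plausible, and changing supplier is unlikely to close the gap. The factor is thinly tested, so confirm it with about three print batches and matched castings, then label pads with their measured modulus.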